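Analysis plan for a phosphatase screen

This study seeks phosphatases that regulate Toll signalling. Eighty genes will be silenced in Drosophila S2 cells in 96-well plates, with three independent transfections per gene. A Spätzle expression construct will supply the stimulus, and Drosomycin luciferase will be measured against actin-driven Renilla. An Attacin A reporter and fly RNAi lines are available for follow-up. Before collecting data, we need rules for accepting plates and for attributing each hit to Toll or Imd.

Plate acceptance and pathway assignment will rest on upstream components. Relish will not serve as a negative control, because Spätzle-induced Drosomycin activity in S2 cells requires it alongside Dorsal, even though the upstream Imd components tested are dispensable. Demanding that the signal survive Relish knockdown would reject good plates and misclassify Toll regulators.

1. Calibration will precede screening, since this pattern has not been seen consistently across laboratories. We expect MyD88, Dorsal and Relish dsRNAs each to remove most induction, and Dif, PGRP-LC, Imd, Tab2 and Kenny dsRNAs largely to preserve it. Each will be introduced together with the reporter, normaliser and Spätzle construct, and read after about 48 hours.

2. Every plate will include induced and uninduced GFP dsRNA wells. With R defined as firefly divided by Renilla, activity will be 100 × R(knockdown) / R(induced GFP). The uninduced value will represent full loss of induction.

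3. A plate will be accepted when MyD88 knockdown blocks induction and Imd knockdown spares it, within limits set by the calibration. Relish dependence alone will not count as evidence of Imd signalling, contamination or off-target silencing.

4. The Imd-side dsRNAs must suppress Attacin A reporter induction after four hours with heat-killed E. coli. If the upstream ones also reduce the Spätzle response, we will pause to investigate unintended Imd stimulation.

5. Hits whose silencing raises the reporter will be co-silenced with MyD88 and, separately, with Imd. Suppression will identify the adaptor required. It will not establish order, because a downstream inhibitor may restrain basal signalling from that adaptor.

6. Hits will be confirmed in flies, with and without infection, using several target genes because these can move in opposite directions. We will not assume the Dorsal and Relish requirement in adults, where Dif is the main Toll effector.

Any change of cell stock, promoter or stimulus will prompt a new calibration.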